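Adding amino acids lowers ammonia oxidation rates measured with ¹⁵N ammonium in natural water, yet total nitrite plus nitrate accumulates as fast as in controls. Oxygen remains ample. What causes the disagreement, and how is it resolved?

The likeliest cause is isotope dilution. Heterotrophs release unlabeled ammonium from the amino acids, so nitrifiers oxidize just as much ammonia, but less of it carries ¹⁵N. Using the starting enrichment then underestimates the rate, even with tight replicates and linear time courses.

Measure ammonium concentration and enrichment at three or four time points, and recalculate each interval using its mean enrichment. If the treatments converge, dilution explains it. Stimulated heterotrophs also assimilate tracer, speeding the pool's turnover, which shows up as particulate ¹⁵N.

If a gap remains, amino acid nitrogen may be reaching nitrifiers without mixing into the bulk pool, which parallel bottles with ¹⁵N amino acids can test. If you can't measure ammonium enrichment, run matched ¹⁵N nitrite bottles for both treatments. Dilution of that label gives ammonia oxidation independently of ammonium labeling, provided nitrite turns over measurably. Otherwise, shorten incubations to a few hours, or swamp both treatments with tracer and report potential rates.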